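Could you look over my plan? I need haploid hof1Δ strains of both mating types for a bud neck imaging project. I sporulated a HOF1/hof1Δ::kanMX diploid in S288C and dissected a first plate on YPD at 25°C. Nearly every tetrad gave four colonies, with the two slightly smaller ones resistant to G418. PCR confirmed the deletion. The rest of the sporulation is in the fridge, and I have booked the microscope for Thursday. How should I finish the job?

Your tetrads have four survivors, so the mutant spores are already growing. Medium becomes a concern when the marked spores go missing, as in W303, where hof1Δ spores die on YPD at 25°C although most grow on synthetic glucose plates. Your ratio of mutant to wild-type colonies is near one, which gives you no reason to switch. Dissect on YPD at 25°C again on Thursday, score G418 resistance and mating type, and promptly freeze several independent mutants of typical size from each mating type.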